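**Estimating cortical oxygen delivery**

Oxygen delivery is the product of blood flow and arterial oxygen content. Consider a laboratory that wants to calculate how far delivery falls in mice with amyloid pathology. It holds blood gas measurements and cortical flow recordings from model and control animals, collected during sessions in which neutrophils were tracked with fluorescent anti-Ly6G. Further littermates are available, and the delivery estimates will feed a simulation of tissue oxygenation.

Take the flow inputs from antibody-free littermates or from recordings made before injection, then multiply by oxygen content. Even 0.1 mg/kg anti-Ly6G can increase flow in amyloid mice, probably by making stalled neutrophils less adhesive. Controls have few stalls and gain little or nothing. Post-label values are thus likely to overstate the model's oxygen supply despite identical dosing, and the simulation inherits that error. Because the evidence is slim and varies between laboratories, check it by recording both genotypes before and after labelling, alongside vehicle-injected animals.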